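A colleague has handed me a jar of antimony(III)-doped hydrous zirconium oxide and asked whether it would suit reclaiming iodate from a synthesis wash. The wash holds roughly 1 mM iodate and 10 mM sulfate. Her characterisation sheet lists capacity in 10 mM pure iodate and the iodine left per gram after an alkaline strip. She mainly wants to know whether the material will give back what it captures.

I could subtract her leftover iodine from the uptake I expect in the wash, but that might leave nothing and condemn a usable material. Her residue belongs to concentrated loading without competitors. Being hard to strip doesn't mean those sites fill first, and with weaker iodate plus sulfate the residue largely disappears. Using her percentage would mislead me too. Sulfate blocking those sites is plausible, though unconfirmed.

So I expect a few tenths of a millimole per gram at most, nearly all recoverable. I'll feed a fresh column with the actual wash until the outlet settles at the inlet concentration. Summing inlet minus outlet concentration times fraction volume, negative terms included, gives the amount removed. Antimony(III) reduces a little iodate to iodide, which matters at low uptake, so I'll measure both and subtract escaping iodide to get the amount bound.

After a brief rinse, I'll strip exhaustively with 0.1 M NaOH and divide released by bound, checking any deficit on the solid. Then I'll rinse, recondition with 0.1 M HCl and repeat several times, reporting cycle one separately.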